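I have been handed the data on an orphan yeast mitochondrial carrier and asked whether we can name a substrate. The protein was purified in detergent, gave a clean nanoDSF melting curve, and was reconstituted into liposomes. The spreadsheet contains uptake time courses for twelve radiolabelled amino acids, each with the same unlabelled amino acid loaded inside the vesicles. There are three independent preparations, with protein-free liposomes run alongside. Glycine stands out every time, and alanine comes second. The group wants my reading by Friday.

Most people would subtract the protein-free background, compare initial rates and put the leading compound forward as a substrate. Is there any reason for me to do otherwise?

Seeing glycine and alanine together makes me pause. At just 10 mM, they can add roughly 0.5–1°C to the melting temperature of a detergent-purified carrier that transports neither. If this ranking came from thermal shifts, agreement among preparations would not settle anything, and I would need to try both compounds on carriers with unrelated substrates.

But these numbers are counts of label taken up by vesicles. The melting curve only checked that the protein was folded, and it contributes nothing to the ranking. A little extra heat stability cannot be mistaken for uptake in this readout. The ordinary analysis is right, so I will proceed as follows.

1. I will convert counts to nanomoles using each compound's specific activity, since the labelled stocks may differ.
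2. I will subtract the matching protein-free value at every time point to account for leakage and label retained on the filters.
3. I will fit the early, linear part of each curve and divide the slope by the amount of reconstituted protein, giving nmol per minute per mg.
4. I will calculate a rate for each preparation separately, then take the mean and confidence interval across the three. Repeated filters from one preparation are technical replicates.
5. I will rank the amino acids and identify those whose uptake is clearly above background.

If glycine holds up, Friday's summary will say that the carrier transports it under these conditions. Alanine gets the same description if its own rate clears the background. I will note that the ranking covers twelve compounds at the concentrations tested, and suggest a concentration series if the group wants Km and Vmax. I do not need to purify other carriers to reach this conclusion.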